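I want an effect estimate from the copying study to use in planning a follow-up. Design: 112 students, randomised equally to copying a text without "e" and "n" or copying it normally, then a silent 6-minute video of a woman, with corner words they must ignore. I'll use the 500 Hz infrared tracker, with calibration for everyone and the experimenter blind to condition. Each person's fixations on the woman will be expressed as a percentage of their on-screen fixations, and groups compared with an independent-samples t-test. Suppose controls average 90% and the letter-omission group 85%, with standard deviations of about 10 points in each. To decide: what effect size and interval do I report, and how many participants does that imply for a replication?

With 56 people per group, I get a standard error of 10 × √(2/56), or 1.89 points. The five-point difference gives t(110) = 2.65 and p of about 0.009.

I do wonder about the ceiling, since a mean of 90% with a standard deviation of 10 implies a tail of low scorers. Could that manufacture significance? The standard error would need to be understated by about a quarter. With equal groups of this size, similar spreads and skew in the same direction, the t-test should be much more accurate than that. A participant-level bootstrap should give nearly the same interval.

Next I ask whether measurement errors really cancel between groups. Harder copying could alter pupil size, blinking or looking away. Individual calibration and blinding remove the obvious systematic differences, and residual gaze error would have to move one fixation in twenty off the woman in just one group. That seems unlikely with a large central target and corner words. Off-screen looks are excluded, so the outcome describes how on-screen fixations are allocated, and a replication should keep that definition.

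My remaining concern is planning around an imprecise estimate. This matters because the required sample scales with the inverse square of the effect. If the true d is 0.35, comfortably within these data's uncertainty, a study sized for 0.5 has only about 50% power.

I would report a reduction of 5 percentage points (95% CI about 1.3 to 8.7), with Cohen's d = 0.50 (about 0.12 to 0.88). At two-sided α = 0.05, that implies 64 per group, or 128 total, for 80% power, and 86 per group, or 172 total, for 90%. If resources allow, I would recruit about 260 total to retain 80% power at d = 0.35, plus an allowance for tracking failures.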